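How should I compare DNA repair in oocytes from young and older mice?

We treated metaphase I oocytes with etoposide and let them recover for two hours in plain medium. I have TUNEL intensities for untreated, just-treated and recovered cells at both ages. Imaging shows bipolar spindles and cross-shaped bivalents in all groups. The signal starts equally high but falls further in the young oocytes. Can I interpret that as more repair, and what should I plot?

Go ahead and read the larger fall as more repair, provided it holds across animals, and plot the fraction of induced signal left at two hours. Using background-subtracted intensities, that is (recovered − untreated)/(just-treated − untreated). Calculate it separately for each age and biological replicate, so that any higher baseline in older oocytes is accounted for. Zero means a return to baseline, and one means no decline.

A falling TUNEL signal can deceive when damaged oocytes recover with their microtubules depolymerised, as in nocodazole. That combination disorganises the bivalents and probably hides the remaining breaks from the labelling enzyme. Your cells recovered in plain medium and kept their spindles and bivalent shape, so that cause is absent and calls for no extra assay here.

Keep staining and acquisition settings matched between ages. Treat each mouse or independent pool as the replicate, show the individual values, and give the age difference with a confidence interval. If it is consistent, report that young oocytes repaired more of the induced breaks within two hours.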